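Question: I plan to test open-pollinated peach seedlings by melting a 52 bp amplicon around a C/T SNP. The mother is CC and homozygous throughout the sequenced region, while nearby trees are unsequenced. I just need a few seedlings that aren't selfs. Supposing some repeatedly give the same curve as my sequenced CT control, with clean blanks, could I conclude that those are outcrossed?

Best answer: You're amplifying two chromosomes together, one of unknown sequence. Copying can favour one member of a mixture until the other barely shows. In small-amplicon melting, a variant even beneath a primer's 5' end can make a heterozygote resemble the homozygote of the well-matched allele, probably by delaying the other allele. Some outcrossed seedlings could therefore pass for CC, which would matter if you were estimating a selfing rate.

But uneven copying can only obscure an allele. It cannot supply one that the mother lacks, and her selfed offspring have no second sequence with which to form heteroduplexes. Your conclusion holds without sequencing the neighbours' primer sites or changing assays. Run it as planned and keep the clear heterozygotes as outcrossed.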